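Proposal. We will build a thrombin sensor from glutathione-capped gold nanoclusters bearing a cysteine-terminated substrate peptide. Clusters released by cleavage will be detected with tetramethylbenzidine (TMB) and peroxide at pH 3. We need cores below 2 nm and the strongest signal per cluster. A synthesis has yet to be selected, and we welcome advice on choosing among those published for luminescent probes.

Review. Your candidate methods were all selected for an output that you won't measure. Success on one criterion says little about another, even when the products look alike, so the growth conditions need choosing afresh. Your signal depends on catalytic rate, and the familiar luminescent synthesis, left near pH 2, sacrifices most of it. Low thrombin concentrations could go undetected, and the peptide might get the blame.

Specify alkaline growth and retain the acidic readout. Clusters made at pH 10 are about 30 times as active, despite similar size and ligand content, for reasons still unsettled. Combine gold and glutathione at 1:1.5, add seven equivalents of NaOH per gold, and verify about pH 10 before heating at 70 °C for 24 hours. Add peptide to the crude clusters at about 0.5 mM, heat for another 12 hours, and purify. Promise a smaller gain in the finished sensor, perhaps severalfold in signal. Qualify the clusters by their initial TMB rate at pH 3, against an unadjusted control containing equal gold.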